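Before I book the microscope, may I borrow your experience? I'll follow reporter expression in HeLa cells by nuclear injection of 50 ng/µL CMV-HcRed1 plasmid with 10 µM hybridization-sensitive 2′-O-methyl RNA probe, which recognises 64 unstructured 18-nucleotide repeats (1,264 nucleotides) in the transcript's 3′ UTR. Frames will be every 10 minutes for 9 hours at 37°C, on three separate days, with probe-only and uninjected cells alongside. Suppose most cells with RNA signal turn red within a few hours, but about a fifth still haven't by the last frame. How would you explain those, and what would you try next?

Let's compare what our two signals require. Each RNA collects up to 64 probes and can show up within minutes. Red fluorescence needs export, translation, maturation and the accumulation of a dim protein throughout the cell. Differences in plasmid dose, onset and recovery from injection therefore won't affect both readouts equally, and a weak or late cell can cross only the RNA threshold.

Could the probe-coated array be suppressing protein production? Our probe-only and uninjected cells lack the transcript, so they wouldn't reveal that. However, 2′-O-methyl duplexes don't recruit RNase H, and these sit beyond the stop codon, clear of translating ribosomes. Most cells also turn red promptly with the same mixture, which argues against a strong block. A modest reduction could tip marginal cells below detection, but is unlikely to be the main cause.

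We should read that fifth mainly as late or weak expressers, with a few injured by injection. First we'd check their RNA onset, intensity and morphology in the recordings, then image again at about 24 hours, expecting many healthy ones to have turned red. If early, RNA-bright, healthy cells stay dark, we'd look for nuclear retention and compare tagged plasmid with and without probe against untagged plasmid.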